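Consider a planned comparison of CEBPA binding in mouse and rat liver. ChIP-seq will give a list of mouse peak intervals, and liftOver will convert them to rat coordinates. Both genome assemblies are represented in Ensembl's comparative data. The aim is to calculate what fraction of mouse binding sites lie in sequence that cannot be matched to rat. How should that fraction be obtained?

A mapping tool reports a peak as placed only if its own alignment covers enough of that interval. Failure thus describes one alignment, and another can succeed on the same peak.

Start with N peaks. Let liftOver, at minMatch 0.1, place A of them. Let the independently built EPO multispecies alignment place B, counting any peak with a base aligned to a rat base. If C are placed by both, adding A and B counts those twice, so A + B − C are placed at least once. The non-alignable fraction is therefore

1 − (A + B − C)/N.

The liftOver-only estimate, 1 − A/N, exceeds this by (B − C)/N. Even equal A and B do not make that difference zero.

The arithmetic cannot show that those B − C placements are correct. Test a few hundred liftOver failures and some successes, requiring 10% aligned in both sources. If few failures map, retain liftOver alone. If locations conflict or disrupt gene order, try a higher cutoff. If many map with matching flanking genes and shared locations agree, report the combined fraction.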